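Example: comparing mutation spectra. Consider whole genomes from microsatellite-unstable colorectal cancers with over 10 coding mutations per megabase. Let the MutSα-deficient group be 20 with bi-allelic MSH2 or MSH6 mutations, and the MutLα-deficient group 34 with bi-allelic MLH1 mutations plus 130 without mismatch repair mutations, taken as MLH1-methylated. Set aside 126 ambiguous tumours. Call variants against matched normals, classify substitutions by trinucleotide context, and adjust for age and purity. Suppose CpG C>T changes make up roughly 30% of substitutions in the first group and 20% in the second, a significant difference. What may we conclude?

A CpG C>T change usually begins as a T:G mismatch, arising from methylcytosine deamination or a replication error. It is counted if it escapes repair, expands with the clone and passes variant calling. Matched normals remove inherited changes, and purity adjustment addresses the main difference in detection.

The count is then assigned to a group, and 130 assignments rest on inferred methylation. However, MLH1 silencing is by far the commonest cause of microsatellite instability without a repair gene mutation, and ambiguous cases have been excluded. Any hidden MSH2 or MSH6 defects would raise the second group's value and narrow the gap. Creating ten percentage points artificially would require a third of that group to be some other tumour type with no CpG transitions at all, which is implausible.

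Finally, the count becomes a fraction, which can rise because other substitutions are fewer. This limits claims about absolute rates, for which counts per megabase are a first check, but leaves the spectral comparison intact.

MutSα-deficient cancers therefore carry a larger share of CpG C>T substitutions, about 1.5 times that in MutLα-deficient cancers. This fits, without proving, a role for MutSα in repairing deamination mismatches that is partly independent of MutLα.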